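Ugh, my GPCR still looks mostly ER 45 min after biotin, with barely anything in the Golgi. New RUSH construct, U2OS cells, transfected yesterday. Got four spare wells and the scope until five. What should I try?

My best bet is slow ER export, which is common for GPCRs, so keep watching that well out to two or three hours.

Meanwhile, give two spare wells fresh biotin at 40 µM in warm medium. Leave them in the incubator, since a cool stage slows export, and check at 45 minutes. If they show Golgi signal, suspect your original biotin or stage temperature. Fix one at 90 minutes and the other as late as possible. Keep the third without biotin for comparison, and give the fourth biotin overnight.

If your tag is extracellular, stain without permeabilizing, because slow cargo can reach the surface without an obvious Golgi peak. Still ER tomorrow? Suspect folding or tag placement, and next time compare a hookless version alongside a proven RUSH cargo.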